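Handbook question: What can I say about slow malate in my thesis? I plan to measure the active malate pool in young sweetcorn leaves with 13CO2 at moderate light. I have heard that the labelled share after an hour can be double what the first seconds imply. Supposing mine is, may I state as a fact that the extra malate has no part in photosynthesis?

Present that explanation only as a possibility. Some maize malate does label slowly, but it could lie either outside photosynthesis or within the C4 cycle.

1. Sample steadily photosynthesising leaves at 0, 5, 10 and 20 s, 1–5 minutes and 30–60 minutes, so that one series supplies both estimates.
2. Verify that unlabelled aspartate falls in one phase to below 10–20% within two minutes, because it is your reference for fast labelling.
3. Regress percent unlabelled malate on percent unlabelled aspartate for 0–20 s, when slow malate contributes little label. Subtract the intercept from 100 to get the active percentage. This assumes equally fast labelling of active malate and aspartate, so it would miss slow malate inside the cycle.
4. Compare this with 100 minus the unlabelled percentage at the plateau, giving confidence intervals, because findings differ among labs and your values may agree.
5. Report the regression value and its assumption. Call a higher plateau value an upper bound, since it includes the slow fraction, and write that this fraction "may lie outside photosynthesis".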